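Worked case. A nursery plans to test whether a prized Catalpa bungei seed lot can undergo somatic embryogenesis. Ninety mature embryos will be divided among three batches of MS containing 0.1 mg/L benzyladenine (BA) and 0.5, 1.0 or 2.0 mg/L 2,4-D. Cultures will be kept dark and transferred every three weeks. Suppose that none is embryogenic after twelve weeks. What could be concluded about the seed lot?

The three treatments are all versions of one conventional method. A negative result can be blamed on the material only if the method would have worked on competent material, and success in other species does not establish that.

Here the method is known to fail. Mature C. bungei embryos that are capable of embryogenesis by another route give only brown callus on these media, and it dies when transferred. The evidence is limited to one genotype, and does not separate the effect of 2,4-D from that of scarce cytokinin. It is still enough to show that the nursery could reject a perfectly usable lot. The only sound conclusion would be that these media did not work.

A fair test begins on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), where more than half the explants may form green callus. Retain the green, compact pieces, although they look unlike classic embryogenic tissue. Subculture them under 16-hour days on DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Then move yellow-green callus to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and judge the lot only after 20 days on that final medium.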